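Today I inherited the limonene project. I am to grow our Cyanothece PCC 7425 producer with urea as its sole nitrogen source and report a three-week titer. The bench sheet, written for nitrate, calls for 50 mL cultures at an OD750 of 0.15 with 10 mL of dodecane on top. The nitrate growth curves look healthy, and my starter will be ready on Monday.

My instinct is to cover the cultures on Monday so that nothing evaporates. But those healthy curves say little about urea, where dodecane inhibits this strain at low density. I would probably save a trace of limonene while sacrificing the growth that supplies most of the harvest.

I will therefore wash the cells twice without nitrate, start them on 1 mM urea and add the dodecane on Thursday, at 72 hours, leaving it on thereafter. They will get another 1 mM urea roughly every four days.

That interval rests on thin evidence, so I also need Monday-overlay and solvent-free flasks, all in triplicate, plus a matching nitrate series at twice the molarity. Dividing overlaid growth by solvent-free growth within each medium will show me how much harm remains. If it is substantial, I will try adding later.

I will pick the day by total limonene, counting what I removed in samples, divided by 0.050 L. Even with the wait, I should expect at best about half our nitrate titer.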